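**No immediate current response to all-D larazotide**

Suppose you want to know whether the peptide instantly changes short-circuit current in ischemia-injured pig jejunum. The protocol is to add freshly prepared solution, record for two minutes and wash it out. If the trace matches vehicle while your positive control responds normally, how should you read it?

Peptide breakdown matters when contact with this mucosa lasts hours. The D form loses its end glycines and survives only about twice as long as the L form. Labs disagree on this, so long incubations call for your own measurement of the parent and the products trimmed from each end.

Your exposure, however, lasts two minutes. With a half-life of roughly an hour, only about 2% would be lost. Read the trace as usual, and report no detectable immediate response at that concentration.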